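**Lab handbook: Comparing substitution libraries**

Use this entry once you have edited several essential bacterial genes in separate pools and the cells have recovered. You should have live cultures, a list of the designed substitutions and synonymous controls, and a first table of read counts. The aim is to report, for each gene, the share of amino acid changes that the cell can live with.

Defective variants remain detectable after recovery and fade at a different pace in each gene, so first counts overstate tolerance unevenly.

1. Record the fraction of synonymous controls detected, because edits that were never made would otherwise look lethal.
2. Expand overnight and sample generation zero to fix a baseline.
3. Passage three cultures at OD600 0.5 or below to sustain growth. Carry about 1,000 edited cells per variant to limit chance losses.
4. Sequence after 5, 10 and 15 generations, summing log2(final OD/starting OD), because cultures grow at different speeds.
5. Plot the fraction of edits under about ten reads at matched depth per variant. **Stop only at a common generation where every curve has levelled off.** This step matters most, since 15 generations may not suffice for your genes.
6. Report substitutions present there over substitutions designed, with the drop since recovery. Require the accompanying silent edits to suppress sequencing errors.
7. Flag declining variants, since passaging also removes viable slow growers. Rebuild unexpected catalytic survivors, since persistence alone cannot prove function.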